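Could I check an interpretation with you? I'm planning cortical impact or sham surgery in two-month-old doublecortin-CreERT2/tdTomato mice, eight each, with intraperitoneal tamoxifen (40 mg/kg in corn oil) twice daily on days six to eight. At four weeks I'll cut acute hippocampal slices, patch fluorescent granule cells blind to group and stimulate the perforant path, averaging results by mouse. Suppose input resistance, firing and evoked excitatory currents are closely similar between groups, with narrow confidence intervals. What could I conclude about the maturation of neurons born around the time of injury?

The step your sham group and blinding can't check is which cells become red. If tamoxifen lingered or Cre leaked, younger neurons could join both cohorts and blur a difference. However, tamoxifen and its active metabolites largely clear over several days, adding only a short tail to the labelling window. Leak would have to supply a sizeable share of your patched cells, which is unlikely beside six induction doses. An oil-only mouse or two would check this.

The window also extends backwards. Doublecortin is expressed for roughly two to three weeks, so you will label cells born before the impact as well as during the following week. They will be roughly three to six weeks old at recording. That suits "around the time of injury", although an effect confined to cells born afterwards would be diluted.

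With narrow intervals, you could reasonably conclude that surviving neurons from this cohort develop intrinsic properties and functional perforant path input closely resembling those in shams by four weeks after injury. That supports preserved maturation and excitatory integration on these measures. It doesn't address cells that died, transient differences earlier on, or inhibitory input and output connections.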